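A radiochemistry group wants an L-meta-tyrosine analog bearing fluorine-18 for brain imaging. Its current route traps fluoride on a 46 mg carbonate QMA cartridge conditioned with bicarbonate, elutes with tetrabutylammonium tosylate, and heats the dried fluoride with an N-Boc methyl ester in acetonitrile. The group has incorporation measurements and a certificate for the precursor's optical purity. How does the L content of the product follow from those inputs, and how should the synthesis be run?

First replace the precursor with its N-trityl tert-butyl counterpart. The reason follows from how the two enantiomers arise.

Base removes the alpha proton to give a planar enolate, which can regain a proton on either face. If each enantiomer inverts with rate constant k, then d(S − R)/dt = −2k(S − R), while S + R stays constant. Enantiomeric excess, ee = 100 × (S − R)/(S + R), therefore falls as ee(t) = ee(0) × exp(−2kt) in this simple model. The certificate supplies only ee(0).

The constant k depends on the base present and on how easily the proton leaves. Tosylate does not eliminate base, because it displaces basic anions from the resin. Bicarbonate conditioning raises the eluate's pH further. Expect a Boc methyl ester to become nearly racemic with either tosylate or hydroxide.

That leaves the proton. Bulky groups probably shield it, and trityl should acidify it less than Boc. A Boc tert-butyl ester should retain much of its ee, and a trityl tert-butyl ester virtually all, even with hydroxide. With that precursor chosen, proceed as follows.

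1. Rinse the cartridge with only 2 mL of water.
2. Trap fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
3. Evaporate for 5 minutes at 60 °C under reduced pressure and argon.
4. Add precursor in 0.5 mL of anhydrous acetonitrile, initially heating for 5 minutes at 85 °C.
5. Resolve a racemic standard by chiral HPLC, then measure precursor and product ee from peak areas.
6. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a control of known ee alongside.

These checks matter because the precursor ranking is approximate, aqueous pH only suggests basicity in acetonitrile, and conditioning's effect on ee is unmeasured.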